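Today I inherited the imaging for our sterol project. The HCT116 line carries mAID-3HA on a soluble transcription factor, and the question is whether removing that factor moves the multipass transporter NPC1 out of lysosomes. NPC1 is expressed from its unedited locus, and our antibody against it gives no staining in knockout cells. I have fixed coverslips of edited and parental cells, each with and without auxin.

Do I need another cell line before trusting these images? A degron fused to a membrane protein can hold it back along the secretory route, even in thriving cells, and then location should come from a separate small-epitope knock-in. Here the degron sits on the transcription factor. The NPC1 I am imaging is native protein, seen with a validated antibody, so it has no cassette to hinder its delivery.

I will co-stain these coverslips for NPC1 and LAMP1, measure the lysosomal share of background-subtracted NPC1 signal per cell, and compare the four conditions.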